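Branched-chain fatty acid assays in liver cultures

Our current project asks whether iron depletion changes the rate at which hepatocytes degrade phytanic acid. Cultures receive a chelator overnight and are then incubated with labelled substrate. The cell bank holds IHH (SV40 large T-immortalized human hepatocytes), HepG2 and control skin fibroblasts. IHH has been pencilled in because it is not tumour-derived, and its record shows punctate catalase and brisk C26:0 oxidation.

Complete these steps before treating any cultures.

1. **Assign the project to HepG2.** IHH lacks PEX7, which carries PTS2 proteins such as phytanoyl-CoA hydroxylase into peroxisomes. Its α-oxidation is already markedly depressed, so a real chelator effect could be missed. Neither test on its record detects this. Fibroblasts are acceptable when liver origin is unimportant.
2. **Stain IHH and HepG2 for thiolase as well as catalase.** These report PTS2 and PTS1 import, respectively, and each route needs its own check. Diffuse thiolase beside punctate catalase reveals the selective defect. If neither is punctate, suspect general import failure. Include PEX7-deficient cells when available.
3. **Blot thiolase and alkyl-DHAP synthase.** They mature by cleavage within the organelle, so precursor bands alone corroborate an import block.
4. **Record baseline α-oxidation and β-oxidation.** Divide pmol of labelled product by hours and mg protein, and compare lines within the run. Low α-oxidation alone cannot identify the cause, because a faulty hydroxylase produces it too, while leaving thiolase import and plasmalogens intact.
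5. **Measure plasmalogens beside fibroblasts.** Take the ratio of C16:0 or C18:0 dimethylacetal to its corresponding methyl ester, and expect IHH to be deficient. HepG2 can also read very low, so use fibroblasts for any ether lipid follow-up unless our HepG2 has passed this comparison.
6. **Test rescue of PTS2-GFP with PEX7 and, separately, PEX5L.** Loss of either can give the same staining pattern. Score puncta on day three, when only PEX7 should have worked. Do not adopt rescued cells as normal controls without measuring their metabolism, since only restored import has been established.
7. **Finish with a PEX7 blot and PCR of each exon.** Absent protein and failure of exon 1 alone match the known defect. That description comes from one stock, so log our own findings and treat our IHH as deficient meanwhile.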